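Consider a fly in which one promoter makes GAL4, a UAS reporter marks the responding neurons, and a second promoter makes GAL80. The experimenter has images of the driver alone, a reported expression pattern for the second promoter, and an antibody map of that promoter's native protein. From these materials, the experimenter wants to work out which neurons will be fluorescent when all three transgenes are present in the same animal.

Let A be a cell's GAL4 and R its GAL80, in equivalent binding units. In a simplified model with tight binding,

free GAL4 ≈ max(0, A − R).

The cell stays visible if this remainder exceeds a detection threshold. Subtracting maps assumes that any R above zero suffices, whereas R must approach A. A promoter map made through amplifying GAL4 can include cells with tiny R, and native protein shows nothing about A.

Hence we provisionally expect loss with detectable protein and moderate drive, retention without detectable protein, and possible escape under strong drive. This fits DvPdf-GAL4 with one Cry-GAL80 copy: the fifth s-LNv and CRY-positive LNd go dark, while PDF-positive s-LNvs persist despite their CRY, as apparently do CRY-negative LNds. The ratio itself is unmeasured there.

Because A and R are unknown, image the actual genotype beside GAL80-free siblings, identify cells by co-staining, and score fibres and somata. To remove escapers, raise R with a second copy or a cell-specific GAL80, then reimage. Base functional conclusions on the cells actually retained.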